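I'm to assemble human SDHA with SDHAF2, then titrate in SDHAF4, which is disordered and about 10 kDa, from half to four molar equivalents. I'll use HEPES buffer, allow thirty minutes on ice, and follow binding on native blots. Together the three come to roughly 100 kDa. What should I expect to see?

My instinct is to add the masses and look there. But mobility blends mass with shape, so unlike assemblies can coincide, and I'd see whichever I had predicted. Sizing columns do this too: a six-subunit protein can elute like a four-subunit one.

For these proteins, growing SDHAF4 signal at 100 kDa might just be a rung of its own oligomer ladder, lying over SDHA–SDHAF2. Its complexes with SDHA can run near 150 kDa, probably an effect of disorder, and no arithmetic would have told me that. I could end up plotting self-association as binding.

Some labs see all the complexes below 100 kDa, so my expectation has to come from my own gel. I'll run each protein alone, including SDHAF4 at every titration concentration, and check whether any ladder collapses in SDS. Next to those go verified SDHA–SDHAF2, SDHA–SDHAF4 and ternary standards, held at 4 °C. If the last two sit near 150 kDa, I'll follow binding there and record the 100 kDa band as probably SDHA–SDHAF2, with unattached SDHAF4 oligomers.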